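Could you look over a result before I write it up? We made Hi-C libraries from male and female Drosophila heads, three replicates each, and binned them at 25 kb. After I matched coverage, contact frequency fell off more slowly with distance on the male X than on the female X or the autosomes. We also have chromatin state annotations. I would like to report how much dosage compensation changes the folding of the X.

You need a pairing control first, because the male X also lacks the partner that lies alongside each female X. In simulations, removing that partner flattens the decay even with chromatin states unchanged. The lone fibre probably bends more easily and reaches distant sites more often. Matching coverage leaves this effect intact.

1. Fit log median contact against log separation over 50–375 kb, and calculate the male-minus-female X slope across replicates.
2. Model the X as a self-avoiding, semiflexible polymer with 10 kb beads labelled by state. Start two copies together, tethering all active, 75% of Polycomb and 50% of other beads.
3. Rerun with the copies apart and untethered, changing nothing else, so that they refold.
4. Count contacts within 160 nm over a few hundred trajectories, and compare simulated and measured slope shifts for each state.

A shift shared by inactive chromatin fits lost pairing, while extra flattening in active chromatin suggests a contribution from activity. Treat that division as approximate, since it rests on one model in which flexibility was inferred.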